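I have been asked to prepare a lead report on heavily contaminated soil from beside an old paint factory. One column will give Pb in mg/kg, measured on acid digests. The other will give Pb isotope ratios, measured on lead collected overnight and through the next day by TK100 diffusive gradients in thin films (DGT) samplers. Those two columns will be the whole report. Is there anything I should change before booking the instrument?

I remember that TK100 reads roughly three to ten times more Pb than Chelex in soil like this. If I were estimating resupply, I would reach for Chelex first and put both through a known Pb solution before blaming TK100.

But my amounts come from the digests. The sampler merely gathers lead for isotope analysis, and I never turn its catch into a DGT concentration or a resupply ratio. The concentration gap therefore has no way into either column. I'll keep the TK100 samplers and book the instrument.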